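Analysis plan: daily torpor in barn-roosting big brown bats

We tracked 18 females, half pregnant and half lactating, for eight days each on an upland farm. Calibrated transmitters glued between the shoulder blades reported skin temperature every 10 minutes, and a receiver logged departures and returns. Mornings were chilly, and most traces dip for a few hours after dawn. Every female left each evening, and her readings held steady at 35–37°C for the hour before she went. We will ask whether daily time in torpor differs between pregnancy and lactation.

The reference for normal skin temperature will be the reading before emergence. That choice fails when bats stay cold for days or leave before their skin registers warm, because a cold reference lowers the cutoff and hides torpor. Here, every departure followed an hour at 35–37°C, so the reference represents a warm animal in both classes.

For each female, we will average her last reading before each emergence and subtract 3°C. A reference of 36°C, for example, gives a cutoff of 33°C. Two or more consecutive readings below her cutoff will constitute a bout.

A day will run from her final return to the barn until her next emergence, and days missing more than 60 minutes will be excluded. We will sum the minutes in all bouts each day and compare classes, treating days as repeated measurements of each female.

Because the margin is a convention and skin only approximates core temperature, we will repeat the comparison with margins of 2°C and 4°C. We will also report daily minimum skin temperature, which needs no cutoff.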